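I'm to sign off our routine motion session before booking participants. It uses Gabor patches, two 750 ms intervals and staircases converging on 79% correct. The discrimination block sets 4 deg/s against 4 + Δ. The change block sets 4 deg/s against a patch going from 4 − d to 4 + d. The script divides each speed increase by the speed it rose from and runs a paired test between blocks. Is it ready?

The word "increase" covers two things here: a gap between alternatives, and an excursion within one alternative that passes through the other. When a choice can be made from the gap alone, scoring the excursion charges the observer for more signal than was needed. Extra participants only make that bias more significant.

Suppose someone needs 4.6 to beat 4, giving 0.15. Watching only how the intervals end, he would reach threshold at a step from 3.4 to 4.6. The script would print 1.2/3.4, or 0.35, with the numerator doubled and the denominator shrunk. Judging the change within each interval would help him, but his step would still be about 1.4 times Δ. Our paired test could declare an impairment with no loss of sensitivity behind it.

The stimuli can stay, but the script needs editing. The change threshold that belongs beside Δ/4 is (end speed − 4)/4, and I'll run the paired comparison on those. I'll add a confidence interval for d/Δ, treating only a ratio reliably above 1 as a sign of extra cost, and move the full step to a separately labelled column before opening the bookings.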